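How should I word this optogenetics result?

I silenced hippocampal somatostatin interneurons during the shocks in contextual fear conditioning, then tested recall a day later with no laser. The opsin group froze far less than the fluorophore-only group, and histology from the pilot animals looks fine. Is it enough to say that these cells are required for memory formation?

Best answer: Not yet. You need to see what happens when you silence them again. Removing their inhibition frees some principal cells, which probably favors those cells' entry into the memory. Ordinary cues may then retrieve it poorly, making it look absent in your test.

1. Use both the training context and a distinctly novel one, about 24 hours after conditioning, with mice tethered and no shocks. Somatostatin silencing can evoke freezing somewhere new, whereas other manipulations may restore it only where training occurred.
2. Counterbalance context order. Keep your laser-off test, but run it afterward or counterbalance its position too.
3. In each context, record two minutes without light so generalized freezing can settle.
4. Illuminate for three minutes with the training fibers, wavelength and power. Any rise should begin within about a minute.
5. Finish with two minutes without light to see whether it reverses.
6. Subtract each mouse's initial percent freezing from its percent freezing under light. Compare with identically shocked and illuminated fluorophore controls, and plot 30-second bins.
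7. Test opsin mice shocked without light, a group you can still add. Ideally, also give new mice three minutes off and three on before conditioning. Evoked freezing in either check suggests a direct behavioral effect.

A reversible, pairing-dependent rise in either context means a fear memory formed. It need not include the context, since silencing could itself be the conditioned cue. A rise only in the training context suggests retrieval needs both state and place. Read that context cautiously, because natural recall can mask a rise and silencing can disrupt natural recall.

If every test shows poor recall, with verified silencing and controls that learned, write "consistent with impaired formation or consolidation."

Results are mixed across labs and cell types, so find out whether this applies to your mice before settling the wording.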